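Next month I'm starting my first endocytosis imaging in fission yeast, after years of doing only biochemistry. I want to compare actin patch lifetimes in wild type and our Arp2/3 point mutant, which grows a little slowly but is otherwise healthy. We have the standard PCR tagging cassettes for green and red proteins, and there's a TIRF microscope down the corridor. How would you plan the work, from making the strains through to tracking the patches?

Start by tagging fimbrin, Fim1, at its endogenous C terminus with monomeric GFP, since it's bright and leaves Arp2/3 untagged. Verify by junction PCR, cross into the mutant, and check growth in two isolates. A tag that wild type tolerates can still worsen a mild mutant, so compare growth and phalloidin staining in both backgrounds with and without each tag. If one changes the mutant's defect, switch markers. Later, add End4-mCherry to detect delays before actin arrives.

Grow cells to OD 0.2 to 0.5 in filter-sterilized EMM at 25°C and mount on EMM agarose pads. Use oblique illumination at the midplane, because patches leave true TIRF as they internalize, shortening apparent lifetimes. Spinning disk stacks are better if available. Try 100 ms exposures, two frames per second, for two minutes at low power, imaging both strains each session.

Track with Fiji's TrackMate, keeping only complete, isolated tracks. Expect roughly 10 to 20 seconds in wild type. Collect about 100 patches per strain on each of three days, and compare daily means.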